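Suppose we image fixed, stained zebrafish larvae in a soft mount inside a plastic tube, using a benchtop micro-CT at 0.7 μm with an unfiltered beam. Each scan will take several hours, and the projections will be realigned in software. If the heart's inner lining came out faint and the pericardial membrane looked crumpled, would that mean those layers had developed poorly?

Reconstruction assumes that every projection shows the same object. Write the movement of each point as a shared shift plus a local deformation. Realignment subtracts the shift and leaves the deformation. A sheet that moves by its own thickness therefore spreads its signal into the background, so a healthy layer could look faint.

In early chick embryos, bare tubes can give more blur, more collapse and weaker thin-layer signal than tubes with a reflective wrap, probably owing to radiant heat from the source. In zebrafish, that is a risk to check.

Wrap a spare's tube in three layers of aluminised Mylar, about 120 μm altogether. The film filters X-rays, so set the exposure with it on. Scan wrapped and then bare, with identical settings and drift correction, and reverse the order on another larva. Compare sharpness and signal, since collapse may carry over. Keep the wrap if it wins twice. If the later scan always loses, suspect accumulating damage.

Preparation can also crumple membranes, so call the layers abnormal only if confocal images taken before staining agree.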